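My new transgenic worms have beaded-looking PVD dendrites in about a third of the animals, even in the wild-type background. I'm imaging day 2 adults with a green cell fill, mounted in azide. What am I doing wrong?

My best bet is the azide, which can bead PVD dendrites within minutes. Mount in 5 to 10 mM levamisole on a fresh 3 to 5% agarose pad and image within 15 minutes. Compare about 20 siblings per anaesthetic, scoring blind immediately and at 30 minutes.

- If beading increases mainly in azide, you have your answer.
- If it increases in both, suspect squashing or drying, so add spacers and seal the coverslip.
- If it appears only where you have imaged, lower the laser power.
- If it is there from the start in the brightest animals, suspect overexpression. Try independent lines injected at 5 to 10 ng/µl, or a single-copy insertion.

PVD also beads with age, so if it persists, compare L4s and an established reporter such as wdIs52.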